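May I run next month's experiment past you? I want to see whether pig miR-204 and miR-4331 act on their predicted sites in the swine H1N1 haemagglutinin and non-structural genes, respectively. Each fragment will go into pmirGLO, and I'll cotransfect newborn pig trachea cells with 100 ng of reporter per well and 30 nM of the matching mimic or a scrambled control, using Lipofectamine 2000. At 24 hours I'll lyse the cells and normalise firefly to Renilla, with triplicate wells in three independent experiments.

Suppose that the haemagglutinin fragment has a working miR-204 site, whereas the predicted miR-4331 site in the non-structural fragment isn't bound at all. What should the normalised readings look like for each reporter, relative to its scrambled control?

In pmirGLO, the inserted fragment becomes part of the firefly transcript's 3′ untranslated region, while Renilla is expressed separately from the same plasmid. A bound mimic should therefore lower firefly selectively. Differences in plasmid delivery, cell number and lysis affect both enzymes and largely cancel.

What does not automatically cancel is the sequence difference between mimic and scrambled control. Either RNA could act on a luciferase transcript outside the insert, or alter the two promoters unequally through cellular targets. Imitating a working site would require a selective shift of roughly 25% or more. Smaller shifts are plausible at 30 nM, but nothing given suggests one that large. Testing each mimic on empty pmirGLO would measure this effect.

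Endogenous miR-204 could also repress the haemagglutinin reporter in the scrambled wells, narrowing the difference. To erase it, the endogenous supply would have to nearly saturate repression of a strongly expressed reporter. A 30 nM mimic transfection usually raises the active pool considerably, so some compression is more likely than a lost effect.

With each reporter's scrambled control set to 1, the haemagglutinin reporter with miR-204 should fall clearly below 1, roughly to 0.5–0.8 for a single working site, with the exact value depending on site strength. The non-structural reporter with miR-4331 should remain near 1, roughly 0.9–1.1, and raw Renilla should be similar within each pair. Loss of repression after mutating the miR-204 seed match in the reporter would assign the decrease to that site, while a perfectly complementary miR-4331 sensor would confirm that the flat result came from an active mimic.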